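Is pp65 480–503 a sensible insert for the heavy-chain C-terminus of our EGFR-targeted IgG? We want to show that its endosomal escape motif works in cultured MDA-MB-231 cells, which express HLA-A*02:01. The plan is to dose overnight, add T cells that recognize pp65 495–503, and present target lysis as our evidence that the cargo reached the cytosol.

Choose 480–516 for that claim. Your proposed insert stops right at the epitope and loads HLA-A*02:01 from the cell's exterior, so you can get lysis even with a useless escape motif or no EGFR.

The next 13 native residues take away that background. Killing then relies on cytosolic delivery and processing, yet remains about as strong as with free minimal peptide. A token extension won't do, as presentation needs roughly seven tail residues and killing peaks around 13–16. Leave the start at 480 and extend the end to 516.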